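It is tempting to read equal attractant inside and outside a collagen droplet as meaning no gradient. Immune cells can nevertheless drift outward, possibly because the collagen captures some attractant. Subtracting this control then removes real directed movement. A condition designed to lack an influence may still deliver it.

**Exercise**

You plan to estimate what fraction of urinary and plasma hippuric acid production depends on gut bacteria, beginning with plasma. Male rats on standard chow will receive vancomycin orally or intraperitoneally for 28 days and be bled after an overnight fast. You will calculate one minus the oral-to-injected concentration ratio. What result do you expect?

**Solution**

The denominator comes from treated animals. When a reference shifts along with the test, their ratio approaches one. Injection, like the evenly dosed droplet, may retain the influence supposedly removed, so expect too small a fraction, understating the bacteria's role.

In rats, hippuric acid falls after either route, though more after oral dosing. Intraperitoneal vancomycin also lowers secondary bile acids, possibly because some enters the gut in bile despite mainly renal clearance.

Compare each route with its own vehicle, and measure fecal drug and community composition. Check kidney injury markers too, because hippuric acid also depends on the host. Add taurine-conjugated primary bile acids: a rise indicates gut exposure more selectively, although no rise does not exclude it.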